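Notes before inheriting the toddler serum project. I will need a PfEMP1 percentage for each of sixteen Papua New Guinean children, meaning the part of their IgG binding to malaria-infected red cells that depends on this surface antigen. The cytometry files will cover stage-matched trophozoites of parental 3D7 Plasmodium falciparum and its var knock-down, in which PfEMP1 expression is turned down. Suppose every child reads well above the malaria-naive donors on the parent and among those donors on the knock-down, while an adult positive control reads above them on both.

My first thought is whether a single subtraction can be trusted. In 3D7 and E8B, immune sera from Papua New Guinea and Kenya give about twice the signal on a var knock-down that they give after deletion of SBP1, a protein needed to move PfEMP1 to the red cell surface. When a serum still reacts with the knock-down, the calculated share therefore varies with the comparison line. That is when I would bring in a matched knockout or, for 3D7, mild trypsin, and quote two estimates.

These children, though, would be indistinguishable from unexposed donors on the knock-down. A second baseline matters only by taking away some remaining immune binding, and they have none to take. This holds regardless of which antigen produces the extra binding with other sera. The adult control shows that staining worked on that line, and I am not being asked for its share.

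Here is how I will handle the files.

1. I will gate infected and uninfected red cells separately in every sample and export the geometric mean IgG fluorescence of each.
2. I will subtract the uninfected value from the infected value to remove binding to the red cells themselves.
3. I will average those differences for the naive donors, separately for each parasite line, and subtract the appropriate average from each child's result.
4. With the corrected parent as P and the corrected knock-down as K, I will compute 100 × (P − K)/P. Values should cluster near 100%, with any slight overshoot reflecting scatter around a K of zero.
5. I will show the knock-down readings beside the naive range so that readers can see why one baseline was enough.

I will work from the two untreated lines and hand in one percentage per child.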